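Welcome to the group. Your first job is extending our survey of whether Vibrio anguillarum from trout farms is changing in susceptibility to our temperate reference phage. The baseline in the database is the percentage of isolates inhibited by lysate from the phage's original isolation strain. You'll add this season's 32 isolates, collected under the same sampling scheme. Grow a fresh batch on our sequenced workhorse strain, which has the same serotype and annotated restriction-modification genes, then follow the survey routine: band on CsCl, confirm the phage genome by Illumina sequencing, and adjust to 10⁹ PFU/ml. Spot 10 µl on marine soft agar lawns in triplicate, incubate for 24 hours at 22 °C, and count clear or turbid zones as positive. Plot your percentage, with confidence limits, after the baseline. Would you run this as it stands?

We want any change in the percentage to reflect the farm bacteria, so we should look for anything else that differs from the baseline. Sampling is the same. Spotting 10⁷ PFU can inhibit a lawn without productive infection, but our endpoint is inhibition, and counting turbid zones makes sense for a temperate phage. Changing that routine would cost us comparability. With 32 isolates our confidence limits will be wide, up to about 17 percentage points either way, but the plot will show that honestly.

The propagation host does differ. Matching serotype suggests the phage will adsorb, and matching restriction-modification genes is somewhat reassuring, but annotation doesn't establish that those systems have the same activity or specificity. Phage DNA carries the methylation of its last host, which can determine which isolates restrict it. The workhorse could also release resident prophages that inhibit some isolates themselves, or lack ones that contributed to the original lysate.

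Would our checks protect us? Ordinary Illumina sequencing doesn't read methylation, and confirming the expected genome doesn't by itself exclude a second phage. CsCl removes soluble inhibitors, but similar particles can band together. Adjusting the titre equalises infectivity only on the titring strain. We could therefore pass every check with a stock that has a different host range. We don't know that this would happen, but because host and season would change together, we couldn't distinguish it from a real shift on the farms.

So I would change that step. We should grow the fresh batch on the original isolation strain, then run the rest of the survey as written and plot that result after the baseline. I'm confident this is the safer comparison, and since we have to grow a batch anyway, it should cost very little.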